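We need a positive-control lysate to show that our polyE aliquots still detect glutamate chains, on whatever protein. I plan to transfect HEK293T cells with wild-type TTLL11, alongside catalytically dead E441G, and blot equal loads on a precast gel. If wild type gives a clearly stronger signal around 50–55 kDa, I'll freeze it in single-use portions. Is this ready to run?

Most people would ask about endogenous glutamylation, but your E441G lane already shows that background.

A subtler issue is that one size window can hold several molecules, much as two plasmids of similar length can form a single gel band and be counted once. In these cells, an unidentified TTLL11 substrate runs between α- and β-tubulin and stays modified by microtubule-binding mutants. Anyone comparing those mutants on tubulin must locate β independently and exclude that band.

That mistake requires assigning the signal to a particular protein, and you make no such assignment. Chains on the unknown substrate test your antibody just as chains on tubulin do. Go ahead with the precast gel, compare the whole region between your two lanes, and freeze the wild-type lysate if it is clearly brighter.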